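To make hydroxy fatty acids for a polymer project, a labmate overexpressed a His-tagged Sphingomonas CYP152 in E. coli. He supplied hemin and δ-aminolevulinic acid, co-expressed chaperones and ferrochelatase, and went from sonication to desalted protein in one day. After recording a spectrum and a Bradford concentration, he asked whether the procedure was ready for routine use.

Such spectra come from the heme-bearing molecules, so they can look normal while half the enzyme is empty, even after supplemented growth. Next time, he should give the clarified lysate 0.02 mg hemin per mg total protein, leave it for 16 hours, and centrifuge before nickel purification and desalting. Soluble apoprotein takes up the cofactor, typically bringing occupancy to about 75% and holoenzyme yield up by half. Few enzymes have been examined this way, so he should check heme content and total activity against an untreated sample.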